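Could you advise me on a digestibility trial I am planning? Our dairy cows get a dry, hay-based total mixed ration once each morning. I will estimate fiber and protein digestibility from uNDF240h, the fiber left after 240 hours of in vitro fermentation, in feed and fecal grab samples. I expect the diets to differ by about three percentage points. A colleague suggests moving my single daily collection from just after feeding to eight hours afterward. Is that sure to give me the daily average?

Pool samples from around the clock for this trial, because no, the eight-hour sample is not sure to be close enough. It is the best first choice for one daily visit and gives values resembling a daily composite. However, the evidence is limited and comes from tie-stall Holsteins fed a hay-based ration at 0800. The right hour may differ even in a similar herd, and a three-point difference is too small to trust from single-time samples.

Your colleague is right to steer you away from the original schedule. The fecal marker can cycle over the day, and samples taken 0–4 hours after feeding can understate average fiber and protein digestibility. Enrolling extra cows or extending the trial does not remove a bias tied to the hour.

Take a sample from each animal every 2 hours for 72 hours, and combine each cow's samples into 24-hour composites. Assay these and the diets for marker, neutral detergent fiber and crude protein. With everything expressed on dry matter, use:

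Digestibility (%) = 100 × [1 − (diet marker / fecal marker) × (fecal nutrient / diet nutrient)].

The composites represent the mean of the samples, though they have not been established as matching total collection.

If you hope to use the shortcut in later work, test it in your own barn.

1. Choose four to six cows.
2. Stagger collections over three days to fill every 3-hour slot. For example, collect at 0, 9 and 18 hours after feeding on the first day, at 3, 12 and 21 on the second, and at 6 and 15 on the third.
3. Make one all-day composite per cow, plus a separate pool of samples taken at eight hours.
4. Calculate digestibility from both and subtract within each cow.

Keep the shortcut if the differences are small and mixed in sign, and otherwise test another hour or stay with composites. For the present three-point comparison, use composites.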